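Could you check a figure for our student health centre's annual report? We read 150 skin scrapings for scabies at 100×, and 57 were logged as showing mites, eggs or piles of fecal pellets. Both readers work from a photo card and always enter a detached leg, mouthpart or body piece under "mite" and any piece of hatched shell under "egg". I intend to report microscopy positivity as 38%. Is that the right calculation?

Yes, it is. A three-category log undercounts when readers pass over cut mite parts and broken eggshells, because these may be the only evidence on a slide. Your readers always enter them as mites or eggs, so such slides are already among the 57.

Go ahead with 57/150 = 38%, with no rereading or adjustment, and state the scoring rule in your methods. As usual, describe it as the proportion of scrapings positive by microscopy, since a negative scraping does not rule out scabies in the patient.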